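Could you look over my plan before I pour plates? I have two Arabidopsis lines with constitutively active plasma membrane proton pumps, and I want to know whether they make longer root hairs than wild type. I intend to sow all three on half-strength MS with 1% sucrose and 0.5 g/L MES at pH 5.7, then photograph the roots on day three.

Pour a second set of plates with 10 mM MES (1.95 g/L anhydrous), also at pH 5.7, and grow all three genotypes on both media. Activated pumps release enough acid to overwhelm 0.5 g/L MES, and acidic medium shortens root hairs. Your usual plates alone could therefore suggest that pumping inhibits elongation.

Photograph everything at the same age, calculate mutant minus wild-type length on each medium, and test the genotype-by-buffer interaction with seedlings or plates as replicates. A deficit that vanishes or reverses at 10 mM points to acidified medium.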